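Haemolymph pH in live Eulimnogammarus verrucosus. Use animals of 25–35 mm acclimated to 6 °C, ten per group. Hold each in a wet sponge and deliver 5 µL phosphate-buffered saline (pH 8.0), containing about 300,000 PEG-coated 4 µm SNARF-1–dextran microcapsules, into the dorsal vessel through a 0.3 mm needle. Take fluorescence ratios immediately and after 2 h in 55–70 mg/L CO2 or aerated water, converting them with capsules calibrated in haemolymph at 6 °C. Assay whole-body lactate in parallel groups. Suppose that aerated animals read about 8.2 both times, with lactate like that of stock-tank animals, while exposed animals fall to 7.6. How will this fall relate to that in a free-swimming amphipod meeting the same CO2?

Your signal starts with CO2 crossing the gills and acidifying the haemolymph, so the first question is whether injection changes that fluid. An animal this size holds very roughly 50–150 µL, so 5 µL dilutes it by about 3–10% and adds around 1 mM phosphate or less. That is too little buffer to alter a 0.6-unit fall much. The capsules occupy only about 0.01 µL, and they retain the dextran-bound dye while letting protons through. Those that lodge or leave the field cost you brightness without changing the ratio, and your calibration covers the matrix and temperature.

Handling and wounding could add an acidosis of their own, which would need to reach a few tenths of a unit to matter. Your aerated animals receive the same injection, yet stay at 8.2 with stock-tank lactate. That leaves little room for either a lasting disturbance or a recovery that masks part of the response. An interaction appearing only under CO2 is conceivable, but nothing suggests a large one.

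At the last step, CO2 can escape once an animal leaves the exposure water, shrinking the apparent fall. Washout from a cold animal should take minutes or longer, so a prompt reading, ideally in that same water, should lose little.

The fall of about 0.6 units should therefore be close to what a free-swimming amphipod experiences after 2 h at the same CO2 and temperature. You can reasonably read it as the animal's own hypercapnic acidosis.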